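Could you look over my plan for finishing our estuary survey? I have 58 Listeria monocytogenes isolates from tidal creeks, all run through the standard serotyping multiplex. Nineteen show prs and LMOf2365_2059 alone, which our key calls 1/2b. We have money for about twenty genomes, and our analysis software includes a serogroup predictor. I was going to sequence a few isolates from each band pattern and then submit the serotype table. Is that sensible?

Spend the genomes on those nineteen, because their pattern can conceal two other serotypes. The 4b clone ST782 produces it by lacking LMOf2365_1900. Certain 1/2a strains produce it by having lost lmo0737 and acquired LMOf2365_2059. Surface water can hold either.

1. Label the nineteen "PCR profile IIb, serotype unconfirmed" for now.
2. Run core-genome multilocus sequence typing alongside references of known serotype, and assign each isolate from its close relatives. Do not rely on the serogroup predictor. It searches for the same markers as your PCR, so it will repeat the mistake.
3. Read both lineage and clone. Clustering with lineage II 1/2a references supports 1/2a, but lineage I includes both true 1/2b and ST782.
4. Where a marker seems missing, inspect its flanking genes to rule out an assembly gap.
5. Send unresolved cultures for complete O and H serology.

Submit the band profile, serotype and confirming method in separate columns. No general error rate is known, so report your own by dividing the number reassigned by the number of these isolates you independently checked.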